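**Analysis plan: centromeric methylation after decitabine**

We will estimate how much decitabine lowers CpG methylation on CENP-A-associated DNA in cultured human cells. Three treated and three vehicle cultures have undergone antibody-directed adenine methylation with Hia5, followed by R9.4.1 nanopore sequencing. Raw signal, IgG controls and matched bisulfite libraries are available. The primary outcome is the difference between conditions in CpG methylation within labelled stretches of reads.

CpGs will be called with Nanopolish after Guppy high-accuracy basecalling and minimap2 alignment. Every stretch contributing to the outcome carries 6mA, which this hidden Markov model caller tolerates. Megalodon's all-context model is unsuitable because its CpG accuracy deteriorates sharply near 6mA, so a change in labelling could masquerade as a drug effect.

Log-likelihood ratios of 1.5 or more will count as methylated, and those of −1.5 or less as unmethylated. Intermediate scores will be omitted.

Labelled stretches will be identified separately with nanoHiMe in approximately 50-bp windows. We will sweep the threshold from a starting score of 32, weighing sensitivity against antibody-to-IgG enrichment within peaks. After merging by read and coordinate, we will calculate one methylation fraction per culture and compare conditions.

Because this caller choice has had limited validation, we will report correlations and mean signed differences against bisulfite, separately within and beyond labelled domains, wherever short reads map uniquely. Genome-wide agreement alone will not be accepted as validation.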